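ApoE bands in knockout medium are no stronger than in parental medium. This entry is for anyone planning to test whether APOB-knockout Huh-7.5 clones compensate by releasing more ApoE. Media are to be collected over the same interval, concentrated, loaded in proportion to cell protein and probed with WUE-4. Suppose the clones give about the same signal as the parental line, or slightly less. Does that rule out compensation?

Most people first repeat the blot with more careful loading. That cannot correct a difference in signal per molecule. Huh-7.5 cells secrete sialylated ApoE, and sialic acid reduces its WUE-4 signal despite denaturation. If the knockout increases sialylation, extra secretion could be masked, even with parental medium in the next lane.

Split the concentrated medium from every clone and the parental line into replicate aliquots. Incubate half with neuraminidase and half with buffer alone for one hour at 37°C, then blot them together. Check that the enzyme merges the upper bands into a faster band. Sum the ApoE bands in each lane and calculate clone-to-parent ratios for both preparations. A shift beyond replicate scatter means that the undigested comparison was affected.

Is this certain to give the right answer? You can rely on digestion to improve WUE-4 detection of this ApoE. How faithfully the digested signal reflects true amount is not established, and there may be no hidden increase to find. Judge compensation from the digested ratios, whichever way they fall.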